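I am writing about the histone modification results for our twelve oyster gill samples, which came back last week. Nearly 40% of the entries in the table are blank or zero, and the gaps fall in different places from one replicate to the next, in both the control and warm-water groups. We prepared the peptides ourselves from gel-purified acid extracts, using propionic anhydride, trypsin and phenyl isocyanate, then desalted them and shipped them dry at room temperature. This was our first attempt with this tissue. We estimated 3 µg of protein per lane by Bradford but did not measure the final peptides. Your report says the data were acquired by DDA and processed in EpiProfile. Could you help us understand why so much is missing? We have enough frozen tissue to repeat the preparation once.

Most likely, too little histone peptide reached the instrument, so weak signals dropped out randomly. Bradford also counts nonhistone protein, and shipping dry is fine. Save your tissue until we have checked these causes in the existing files:

1. Weak signal throughout would indicate low input or recovery.
2. Abundant partly labeled peptides would indicate incomplete derivatization, which needs fresh reagents and pH 8 to 8.5. The in-solution phenyl isocyanate recipe (1%, 60 minutes) can under-label gel-extracted peptides. If you used it, try 3 µl of 5% (v/v) in acetonitrile per 10 µl of buffered peptides for 90 minutes at 37 °C.
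3. Visible peaks reported as zero would indicate DDA sampling or EpiProfile peak assignment, so reprocessing may recover them.

Please send us your gel image and labeling recipe. If a repeat is needed, practice on store-bought oysters, load about 5 µg of histones judged against a Coomassie-stained standard, and send one pilot first, ideally for DIA. Meanwhile, treat zeros as missing values.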